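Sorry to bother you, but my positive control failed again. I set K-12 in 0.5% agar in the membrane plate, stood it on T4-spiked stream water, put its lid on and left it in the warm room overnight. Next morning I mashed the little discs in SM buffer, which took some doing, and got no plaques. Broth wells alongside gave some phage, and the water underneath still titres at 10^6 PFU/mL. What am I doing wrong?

The loose lid is the likeliest culprit. Your T4 survived and reached the broth wells, but 0.5% agar that is hard to mash has probably dried. Unsealed wells lose liquid even while touching the sample, which can wipe out recovery from agar and lower broth titres.

Repeat with adhesive PCR film pressed onto every well rim. Phage still enters from below, and K-12 needs no vent. Alongside the agar, run about 200 µL of LB with log phase K-12 at an OD600 near 0.05. Wet the membranes, check for bubbles underneath, and rock gently in a humid box at 37 °C. Check volumes and titre at six hours and overnight, resealing in between and including a cell-free well to distinguish amplification from diffusion. If volumes hold but yields stay low, spike one well directly. Good amplification there means the membrane is the bottleneck.

Rather than mashing the agar, soak it in SM in the well for a few hours, then pipette everything out, including the layer against the membrane, and spin. If sealed agar still fails, try 0.2 to 0.3% agar or use broth.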